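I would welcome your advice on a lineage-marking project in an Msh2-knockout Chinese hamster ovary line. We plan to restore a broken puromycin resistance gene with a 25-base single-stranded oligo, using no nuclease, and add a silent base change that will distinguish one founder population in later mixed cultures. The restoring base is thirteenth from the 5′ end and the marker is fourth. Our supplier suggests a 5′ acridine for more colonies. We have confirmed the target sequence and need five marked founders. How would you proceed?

A resistant colony may have inherited as few as eight bases of your oligo. The 5′ arm appears to be severed internally after annealing, and a cut anywhere between bases 4 and 13 discards your marker while allowing resistance. Acridine may therefore buy more colonies, but most would probably still be unmarked.

Put phosphorothioates at 4–5, 5–6 and 6–7, so that protection begins with the very first bond 3′ of the marker. Do not shift them to the tip, which misses the cut, or towards the middle, which leaves an opening beside the marker. Keep phosphodiesters elsewhere, ordinary DNA at base 4 and a locked nucleic acid at base 13.

Both hamster cells and this spacing are extrapolations from position 5 in mouse cells, and your block could leave a sensitive bond uncovered. Transfect an unprotected control alongside, with ample cells because the marker mismatch reduces yield. Judge each oligo by colonies per cell times the marked fraction. To be 95% sure of five founders, sequence ten colonies if that fraction is 70%, or sixteen if it is half, and hold some in reserve.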